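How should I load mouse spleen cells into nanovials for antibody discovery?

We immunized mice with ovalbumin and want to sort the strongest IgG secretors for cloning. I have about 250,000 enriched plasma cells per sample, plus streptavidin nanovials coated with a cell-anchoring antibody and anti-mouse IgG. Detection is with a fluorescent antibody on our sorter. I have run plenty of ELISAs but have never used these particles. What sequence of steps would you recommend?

The obvious route is to mix everything on ice and trust the cold to stop secretion. However, a warm plasma cell releases around 10,000 antibodies per second, and even the residual release on ice can label neighboring nanovials. That IgG won't wash off, so you would sort non-secretors.

**The key is to add soluble anti-IgG before mixing and remove it before warming.**

1. Clear dead cells and debris on a density gradient, then wash and chill the cells.
2. Suspend 250,000 cells in 50 µL and add about 1.4 µg of anti-mouse IgG in 5 µL, giving 25 µg/mL. It must be unconjugated, because biotin would attach it to the streptavidin. Check that it doesn't recognize your coating antibodies.
3. Without washing, pipette the cells throughout a pellet of about 350,000 nanovials for 30 seconds on ice.
4. Add 1 mL of cold, biotin-free medium and leave the tube undisturbed on ice for an hour.
5. Rinse the nanovials on a 20 µm strainer twice with 1 mL of cold buffer. Leftover blocker would compete for your real signal.
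6. Invert the strainer, flush with 2 mL into a buffer-precoated tube, and spin at 300 × g for five minutes at 4 °C.
7. Rotate in warm, blocker-free medium at 10 rpm and 37 °C for just 30 minutes, then stain on ice. Longer capture can saturate the nanovials and hide which cells are strongest.

Include surface IgM and IgA stains to identify internal negatives. Compare those, and the empty nanovials, with nanovials that never met cells. The negatives' 90th percentile is a usable gate, though it passes a tenth of them.

The evidence for this dose is thin and comes from human cells, so pilot yours with and without blocker. The negatives should dim while the bright population stays bright.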